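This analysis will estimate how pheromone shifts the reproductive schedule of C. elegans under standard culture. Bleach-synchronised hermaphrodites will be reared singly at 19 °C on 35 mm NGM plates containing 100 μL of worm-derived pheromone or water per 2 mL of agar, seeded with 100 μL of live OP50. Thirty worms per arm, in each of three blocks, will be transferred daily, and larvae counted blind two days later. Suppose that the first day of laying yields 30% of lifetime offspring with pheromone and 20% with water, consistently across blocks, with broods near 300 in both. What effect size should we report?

I'll follow an offspring from oocyte to tally. Self-sperm limit the brood, and totals near 300 in both arms suggest that the same supply is being spent on different schedules. A fertilised egg could be retained, fail to hatch, or yield a larva that escapes counting. To create this difference, though, losses would have to remove about a third of the controls' first-day offspring, which is implausible with normal, matching broods. Two days at 19 °C allows hatching without adding a second generation.

I wonder about the live OP50, which could metabolise the pheromone or alter the worms' response. But both arms receive it, and live food is part of the standard culture being studied. Even complete bacterial mediation would change the mechanism while leaving the effect estimate intact.

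Finally, each egg lands in a daily bin. At roughly five eggs an hour, starting about six hours earlier could supply 30 extra offspring, as could faster laying. Either is a real shift in schedule, although daily transfers cannot separate them.

I would report a 10 percentage point increase in the share of lifetime offspring produced on the first day of laying, from 20% to 30%. That is 1.5-fold, or about 90 versus 60 offspring, with essentially unchanged brood size. I would give a confidence interval from the per-worm proportions, accounting for block, and describe the result as earlier reproduction under standard culture.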